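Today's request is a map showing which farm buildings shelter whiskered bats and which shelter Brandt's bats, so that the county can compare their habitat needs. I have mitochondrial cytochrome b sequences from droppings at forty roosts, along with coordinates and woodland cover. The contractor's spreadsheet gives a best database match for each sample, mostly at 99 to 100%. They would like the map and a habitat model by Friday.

The model depends entirely on that species column. One mislabelled reference, even a complete mitogenome, could move a whole set of roosts to the wrong bat while every match looked perfect. I need to establish what those hits are first.

I will list the local bats and their synonyms, then check that each has references covering our fragment. Alcathoe bat matters especially, because it resembles both targets and cannot appear as an alternative if it is unrepresented.

Next I will align several independent, vouchered sequences per species with the hits and queries, trim to our amplicon, and build a bootstrapped maximum-likelihood tree. Any hit sitting apart from its namesakes gets set aside for verification, although it could be a real lineage. I will reassign samples using the gap between verified within-species and between-species distances, counting differences per compared site.

COI and any identifications of bats in the hand will provide confirmation, and known samples kept out of the references will test the procedure. Unresolved roosts stay provisional. Then I can fit the model.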